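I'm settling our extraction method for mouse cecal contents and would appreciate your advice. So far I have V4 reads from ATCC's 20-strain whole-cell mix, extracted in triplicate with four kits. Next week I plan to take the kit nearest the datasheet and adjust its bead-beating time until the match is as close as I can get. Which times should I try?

Hold off on changing the times. That mix can overshoot its expected *Bacillus* share about fivefold with perfectly serviceable methods, so chasing the datasheet could worsen your cecal extractions.

Spend next week running all four kits on an independent whole-cell standard, such as Zymo's, and compare genus shares with copy-number-corrected targets. If they recover it within about threefold but all show the same severe ATCC distortion, choose using Zymo's and report ATCC's separately. If everything fails, inspect the shared steps. Evidence for this quirk is limited, so test a second ATCC lot too.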